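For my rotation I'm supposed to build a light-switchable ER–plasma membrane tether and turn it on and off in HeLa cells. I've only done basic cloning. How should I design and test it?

I'd use iLID and its partner SspB, which bind within seconds in blue light, separate within a few minutes in darkness and need no added cofactor. Check Addgene and neighboring labs first, because adapting a published ER–plasma membrane pair could save you weeks.

Make two plasmids by Gibson assembly. For the plasma membrane half, fuse iLID to the KRas CAAX tail, which must be at the very C terminus. For the ER half, join SspB micro, mCherry and Sec61β in that order, leaving SspB facing the cytosol. The micro variant sticks less in the dark than nano. Separate the domains with flexible linkers of 15 to 30 residues, and put HaloTag before iLID if you want to see it with a far-red dye. Avoid GFP, since imaging it activates the switch. Sequence both plasmids completely.

Seed HeLa cells in 35 mm glass-bottom dishes and transfect at about 70% confluence with 100 to 250 ng of each plasmid. Image the next day at 37 °C, using TIRF or a confocal focused at the coverslip. Choose dim cells with normal, reticular ER, and find them at 561 nm, because white light can also activate iLID.

After ten minutes in darkness, record a one-minute baseline. Then give weak 488 nm pulses, starting at 200 ms every five seconds for two minutes, and follow recovery for 20 to 30 minutes at 561 nm only, since contacts outlast the switch itself. You should see puncta appear and fade. Repeat for three cycles, confirming return to baseline each time, and measure the fraction of the cell footprint they cover in Fiji. Include controls without blue light and without the iLID half.

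If nothing happens, test whether soluble mCherry-SspB moves to the surface in light. If it does, lengthen your tether's linkers, and if it doesn't, check iLID expression and illumination. If you add rigid helical spacers, use the shortest that work, since longer ones form contacts faster but clear more slowly and less completely. Puncta in darkness or large sheets usually mean too much DNA. Build that soluble control first, as it is easy cloning practice and establishes your microscope settings.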